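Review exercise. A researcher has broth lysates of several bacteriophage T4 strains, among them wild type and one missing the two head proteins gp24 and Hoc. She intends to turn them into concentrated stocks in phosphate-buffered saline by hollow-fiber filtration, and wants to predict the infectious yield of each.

1. Can wild type predict every yield?

No. The T4 double mutant loses more infectivity in this procedure than other tested variants.

2. What should she measure first?

She should process small mutant and wild-type samples, with untreated and buffer-only controls, and divide final plaque titer × volume by initial titer × volume. Shrinking the volume can raise titer despite heavy losses.

3. Should she switch to size exclusion?

It supplies infectious, diluted stocks, though whether it saves more phage remains open. She should include it in the pilot and choose by measured recovery.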